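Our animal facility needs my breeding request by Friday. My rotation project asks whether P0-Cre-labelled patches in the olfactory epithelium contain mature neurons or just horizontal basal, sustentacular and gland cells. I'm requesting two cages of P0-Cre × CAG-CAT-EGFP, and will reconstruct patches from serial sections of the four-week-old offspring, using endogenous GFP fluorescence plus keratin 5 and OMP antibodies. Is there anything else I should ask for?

Yes, ask for cages to pair your driver with ROSA26-lacZ, along with a β-galactosidase antibody and a tyramide kit. Expect your present design to make the patches look neuron-free. Endogenous fluorescence from that reporter fails to show P0-Cre-labelled neurons at four weeks, whereas amplified lacZ immunostaining picks up at least some.

Stain the new offspring at the same age, pairing amplified β-galactosidase with OMP. Keep Cre-negative siblings and treat their sections identically to set your cutoff. Reconstruct plenty of patches, since a handful could miss scattered neurons.

The picture isn't uniform between labs, so see how your own colony behaves. Reserve alternate sections from several GFP animals for amplified anti-GFP, and adopt it if it shows clearly more OMP-positive cell bodies than direct imaging.

If you might report a negative, request an early ubiquitous Cre cross to confirm that nearly all neurons can display the label. Should you later use an inducible driver, keep ROSA26 and verify recombination at the dosing age as well.

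Put both reporter crosses on Friday's form.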